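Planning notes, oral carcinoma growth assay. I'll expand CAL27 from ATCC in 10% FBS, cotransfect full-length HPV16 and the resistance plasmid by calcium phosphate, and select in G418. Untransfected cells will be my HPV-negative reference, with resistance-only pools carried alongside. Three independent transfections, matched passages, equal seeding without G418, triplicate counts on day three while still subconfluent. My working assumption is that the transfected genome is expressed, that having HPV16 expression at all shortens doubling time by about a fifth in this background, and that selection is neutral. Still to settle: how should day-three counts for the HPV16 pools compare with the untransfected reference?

If I got a misleading result while the resistance-only pools matched the untransfected cells perfectly, where would I look? My first thought is the reference itself. Since I'm assuming that any HPV16 expression gives the whole effect, cells that already expressed it would gain nothing from transfection, and every control would share that hidden baseline. But CAL27 is an established HPV-negative, p53-mutant tongue carcinoma line, and mine comes straight from ATCC. It would take misidentification or substantial overgrowth by an HPV-positive line to erase the contrast, which is unlikely with fresh stock.

My second thought is that G418 selects for the resistance plasmid, so some survivors may lack HPV16. If only half carried it, I'd see roughly half the excess in cell number. However, calcium phosphate precipitates tend to deliver both DNAs to the same cells, where they often integrate together, and the faster-growing expressers should become enriched during expansion. I'd expect this to trim the difference modestly at most. Lingering effects of selection don't worry me, since I'm taking it as neutral and the resistance-only pools would expose them.

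That leaves the arithmetic. A doubling time that is 0.8 of the original means a growth rate 1.25 times as high, so the pools gain a quarter of a doubling for every doubling of the reference. If the reference manages roughly two to three doublings in 72 hours, the ratio is two raised to the power 0.5 to 0.75, or about 1.4 to 1.7. A lag after seeding would lower that a little, and subconfluent cultures shouldn't hit a ceiling.

So I expect the HPV16 pools to have clearly higher day-three counts, roughly one and a half times the untransfected reference, with the resistance-only pools close to that reference. The comparison stands as planned.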